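Serum-coated mutant bacteria can be swallowed by macrophages in greater numbers than their parent strain. The extra load probably props up the macrophages' cytokine output, hiding a weaker stimulus per bacterium and making the deleted protein seem unimportant.

Similarly, brain waves with elaborate shapes look faster on widely spaced electrodes, probably because local timing differences average out. The condition with the most complex waves can appear the quickest. Each readout rewards something besides its intended target.

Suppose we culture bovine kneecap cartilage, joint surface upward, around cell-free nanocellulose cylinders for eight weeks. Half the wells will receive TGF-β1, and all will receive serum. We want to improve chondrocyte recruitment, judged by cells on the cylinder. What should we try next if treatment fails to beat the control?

Here too, identical starting conditions may conceal an unequal input that lifts one group's score.

| Readout | Taken to mean | May also rise with |
|---|---|---|
| Cytokine | Stimulus per bacterium | Uptake |
| Apparent speed | Propagation | Complexity |
| Implant cells | Recruitment | Surface erosion |

Eroding cartilage apparently releases chondrocytes, so a factor that preserves the surface can lose to a crumbling control. Reports conflict, so the next step is to look for this in your own material.

Score erosion beside implant cells in every vertical section, blind, from 0 (smooth) to 3 (complete surface loss). Compare treatments overall and within similar grades. Fewer cells with less erosion suggests protection, whereas more cells without more erosion better supports recruitment.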